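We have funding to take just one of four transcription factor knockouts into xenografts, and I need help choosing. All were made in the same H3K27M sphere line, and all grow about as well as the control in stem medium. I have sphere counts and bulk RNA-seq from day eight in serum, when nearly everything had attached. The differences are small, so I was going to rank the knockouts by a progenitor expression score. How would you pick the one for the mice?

I would postpone the choice, because day eight may rank them mostly on noise. Controls have lost their spheres too at that stage, and attached controls can silence a factor and resemble its knockout. A clear separation may appear only after the die-off.

Seed each genotype, from stocks never exposed to serum, at one million cells per T25 in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Refresh half the volume twice weekly, keep the floating cells, and do not passage. In weeks four to five, count re-emerged spheres over ten random fields per flask, in three independent runs.

Favor the knockout that consistently fails to regrow spheres when controls succeed, provided it still grows well in stem medium. Confirm it with a guide-resistant rescue, which may be partial. For expression scores, collect spheres and adherent cells as separate samples at week ten.

The link to xenograft growth rests mainly on one factor in two lines, so the mice remain a real test. Should your controls yield no spheres after a few months, rank the candidates another way.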